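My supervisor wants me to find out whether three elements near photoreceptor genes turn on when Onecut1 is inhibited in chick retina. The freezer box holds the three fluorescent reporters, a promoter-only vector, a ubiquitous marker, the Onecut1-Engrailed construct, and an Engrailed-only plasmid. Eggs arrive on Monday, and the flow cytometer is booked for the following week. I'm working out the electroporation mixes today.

I'm one plasmid short. This fusion can push up enhancers that have nothing to do with photoreceptors, so even a convincing tripling over Engrailed alone might be nonspecific. The promoter-only vector could sit at the detection floor and never warn me.

I'll put a bipolar enhancer into our backbone, confirm it's detectable, and give it both effectors. Then I'll divide each element's fold change by the bipolar one. Unless that ratio is clearly above 1 in both independent runs, I'll record the increase as indistinguishable from background.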